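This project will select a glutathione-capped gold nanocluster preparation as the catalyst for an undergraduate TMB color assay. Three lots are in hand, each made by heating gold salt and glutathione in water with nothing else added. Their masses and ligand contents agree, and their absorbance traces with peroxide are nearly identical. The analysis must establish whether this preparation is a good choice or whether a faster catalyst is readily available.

The primary comparison will be between synthesis pH values. All existing lots grew near pH 2, so their agreement shows only reproducibility. Clusters grown near pH 10 are expected to react some 30 times faster, a difference that mass and ligand measurements would miss.

We will prepare independent pairs of reactions, each tube containing 736 µL water, 100 µL of 20 mM HAuCl₄ and 150 µL of 20 mM reduced glutathione. Before heating, one tube will receive 14 µL of 1 M NaOH, with pH 10 confirmed, and its partner will receive 14 µL water. Both will spend 24 hours at 70 °C and undergo identical purification.

All products will be read at matched gold concentration in TMB with 1 M peroxide at about pH 3, because neutral conditions suppress activity. The outcome will be the initial 652 nm slope minus the blank slope, summarized as the ratio of base-grown to unadjusted rates. Luminescence will not influence selection.

Because the optimum is not established, a low ratio will trigger a pH check and a screen of NaOH doses.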